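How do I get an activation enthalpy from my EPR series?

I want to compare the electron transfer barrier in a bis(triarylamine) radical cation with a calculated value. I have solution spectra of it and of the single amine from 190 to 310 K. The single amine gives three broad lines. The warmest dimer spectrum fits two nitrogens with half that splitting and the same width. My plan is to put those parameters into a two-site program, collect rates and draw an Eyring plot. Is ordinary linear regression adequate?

Regression is fine, but the rates need attention first. Your broad lines contain unresolved proton splittings, whose contribution hopping narrows by up to √2. Holding that width constant can inflate the rates, and a bias that varies with temperature changes your slope. The warm fit offers no reassurance, because broadening from a finite rate can offset the narrowing.

1. Make sure your reference amine includes the bridge, and fit its nitrogen coupling.
2. Collect ¹H ENDOR on frozen solutions of both radicals, for instance Q-band Mims at 80 K. Agreement supports using the reference couplings for the dimer.
3. Test DFT couplings by simulating the ENDOR. If the bridge carries too much spin, fit the core's share, keeping the pattern within each fragment. Recompute tensors from distributed point dipoles and add contact terms, such as rescaled DFT values, since dipolar tensors have no isotropic part.
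4. Give each site its nitrogen and largest isotropic proton couplings, active only while the spin is there.
5. With exchange negligible, refit the reference's residual width at every temperature. The old width already contains those protons.
6. Hold these widths and vary only k for the dimer. Take error limits where the root-mean-square deviation rises by 5%.

Before plotting, compare monomer and dimer near-infrared bands to check for hopping, as coherent delocalization would invalidate this model. Also run a fully delocalized dimer of similar size, and discard temperatures where slow tumbling broadens it.

Now plot ln(k/T) against 1/T. The activation enthalpy is −R times the slope.

This treatment rests on one dimer in two solvents, and the cancellation and direction of bias are theoretical inferences. Repeat the analysis without protons to see how far your barrier moves.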